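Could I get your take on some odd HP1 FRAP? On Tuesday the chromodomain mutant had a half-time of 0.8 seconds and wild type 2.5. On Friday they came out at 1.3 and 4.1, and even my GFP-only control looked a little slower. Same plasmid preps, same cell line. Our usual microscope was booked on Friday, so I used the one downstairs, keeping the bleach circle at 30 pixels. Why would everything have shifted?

The likeliest reason is that 30 pixels covered a larger distance on the downstairs microscope. Pixel size depends on the objective, zoom and frame size, and a larger spot takes longer to refill. Both half-times rose about 1.6-fold, and GFP alone slowed too, which points to the measurement. When diffusion limits recovery, half-time scales roughly with radius squared, so a circle only 27% wider would do it. That can apply to HP1 because it rebinds repeatedly while crossing the spot.

Open one file from each day and compare the pixel sizes in the metadata. Also measure the dark spot in the first postbleach frame, since different optics and laser power can widen it beyond the circle you drew.

If the sizes match, compare bleach duration, frame interval and the delay before the first image. A longer bleach or slower acquisition misses early recovery and inflates half-times, particularly for GFP and the mutant. After that, check temperature, because an unheated or poorly equilibrated stage slows both diffusion and binding exchange.

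Next time, set the circle in micrometres to match Tuesday's, use a comparable objective and pinhole, and let the stage settle at 37°C. Keep the bleach as short as possible, ideally under 100 ms, and image every 100 ms or faster. Bleaching a fixed GFP sample is an easy way to compare the true spot sizes. If the instruments still disagree, stay on one for the final dataset.

Your biological result has reproduced very well: wild type is 3.1 times slower than the mutant on Tuesday and 3.2 times slower on Friday. Keep both datasets, and express the mutant relative to the same day's wild type instead of pooling the raw half-times.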